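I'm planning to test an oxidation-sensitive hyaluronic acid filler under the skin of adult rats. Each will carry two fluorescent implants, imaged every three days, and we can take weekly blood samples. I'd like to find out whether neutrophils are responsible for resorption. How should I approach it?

Judging cells by their absence works only if they are really absent. Partial reach makes an important population seem minor. Lineage tracers meet this when they feed a label-inducing drug to nursing mice: too few of the pups' cells get marked, probably because little passes into milk.

In mice, depleting antibodies barely slow such gels, probably because neutrophils that slip through provide enough oxidant, yet disabling the oxidative burst essentially stops degradation. I suspect rats could mislead you similarly, though that needs checking.

So don't credit other cells on a negative depletion result. Count neutrophils inside explants early and near the control half-life, treating any remainder as potentially sufficient. Use oxidase-deficient rats with matched controls if available, and follow implants through irradiation and marrow transplantation. If neutrophils are central, resorption should stall in both groups and restart in the transplanted rats as neutrophils reappear.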